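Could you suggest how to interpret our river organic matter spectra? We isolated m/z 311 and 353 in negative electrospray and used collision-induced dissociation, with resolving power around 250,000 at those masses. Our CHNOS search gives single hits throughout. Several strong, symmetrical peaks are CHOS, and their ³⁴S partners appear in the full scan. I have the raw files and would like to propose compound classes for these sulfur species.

Your single hits come from a search that allowed only five elements, while your peaks are about 1.2 to 1.4 mDa wide. An ion containing P, Cl or F could share a peak without visibly distorting it. The ³⁴S partners support sulfur but cannot exclude such company, and standard subformula annotation would throw away its traces. I would proceed as follows.

1. Export all peaks, assigned or otherwise, and recalibrate using water and carbon dioxide losses.
2. Gather negative-ion reference losses, ideally thousands, including phosphorus and halogen entries such as HPO₃, HCl and HF.
3. Within each window, match all measured gaps between singly charged precursors and products. Begin at ±0.2 mDa and adjust to your standards.
4. Before filtering, tally the matches each formula cannot explain, and compare them with decoys.
5. If P, Cl or F losses repeatedly exceed that background, reassign with those elements. Matching alone cannot establish parentage, so try higher resolution or look in the full scan for ³⁷Cl at +1.9970 Da, about 32% of the chlorinated ion's intensity per atom.
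6. Describe the consistent precursors by their proportions of putative classes.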